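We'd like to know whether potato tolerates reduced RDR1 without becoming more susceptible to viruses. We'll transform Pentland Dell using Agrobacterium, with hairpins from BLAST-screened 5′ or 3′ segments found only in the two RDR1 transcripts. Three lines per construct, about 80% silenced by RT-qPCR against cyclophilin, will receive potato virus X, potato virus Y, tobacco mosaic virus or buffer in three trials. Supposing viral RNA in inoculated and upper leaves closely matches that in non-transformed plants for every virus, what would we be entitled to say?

I start with what the assay sees, which is viral RNA, whether replicating or merely left on the leaf. If no infection took, residual inoculum could give matching signals in inoculated leaves, and upper leaves would match at background. That matters most for tobacco mosaic virus, which often spreads poorly in potato, and for any strain this cultivar resists. But the design can reveal this: upper-leaf RNA well above the buffer controls, or a rise over time in inoculated leaves, establishes infection. Where upper leaves stay negative, I can say only that knockdown did not permit systemic spread.

Could the hairpins also silence RDR2 or RDR6? That would take stretches of near identity around 21 nucleotides long, which the BLAST screen makes unlikely, and two separate segments would hardly share an off-target. Losing those enzymes should also, if anything, increase susceptibility, so I can't see it plausibly producing an unchanged result.

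What if RDR1 were not really depleted during infection? Infection can induce it, and these viruses encode silencing suppressors. Yet erasing the difference would require substantial recovery in six lines with three different viruses, including during early infection, when the plants start out silenced. I think that unlikely, though measuring RDR1 in the infected RNA samples is an easy check. The remaining 20% of transcript could more plausibly supply enough enzyme, but that limits claims about complete loss, and the question concerns reduction.

I would therefore say that Pentland Dell tolerates roughly 80% lower RDR1 transcript levels without a detectable increase in accumulation or systemic spread of these three virus isolates, under the conditions and sampling times tested. I would not extend that to RDR1 being dispensable, having no antiviral role, or being irrelevant to other viruses or field performance.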